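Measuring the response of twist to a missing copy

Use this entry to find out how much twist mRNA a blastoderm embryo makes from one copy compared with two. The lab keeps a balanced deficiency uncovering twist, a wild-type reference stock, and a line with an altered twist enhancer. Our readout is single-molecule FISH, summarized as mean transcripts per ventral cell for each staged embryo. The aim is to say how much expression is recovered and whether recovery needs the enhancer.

1. List the genes inside the deficiency and flag any with maternal functions. A heterozygous female may build a different egg, which can raise the output of a zygotic gene and make partial compensation look complete.

2. Mate deficiency males to reference females, and use reference females for the controls too. This is the step that matters most. Comparing offspring of deficiency females with reference embryos changes the mother along with copy number, however many embryos you score.

3. Set up deficiency females with reference males at the same time. This reciprocal cross measures how much the parent of origin matters.

4. Run both directions for the enhancer line, again matching the control mothers. Using deficiency mothers throughout could make a mutant with no compensation appear to retain some.

5. Identify the one-copy embryos and calculate R, their mean divided by the two-copy mean, separately for each direction. The recovered fraction is 2R − 1, because an uncompensated copy gives half the normal signal. Bootstrap whole embryos for intervals on each ratio and their difference.

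6. Compare the directions. If they agree closely enough for your question, direction matters little. Otherwise, report both and draw conclusions from the deficiency fathers. Label anything based only on deficiency mothers as provisional.

7. Check the assay with an allele that makes mRNA but no working protein. Expect about 0.5 if compensation needs feedback. This check can pass despite a maternal effect, so it cannot replace step 2. Neither can two-copy siblings, which cancel the effect only if it scales both classes equally.

8. Repeat the comparison for each new deficiency, and never borrow a correction factor. The evidence rests on one gene and one deficiency, the maternal factor is unknown, and the balancer may contribute. Your stock could shift expression up, down or not at all. A precise deletion of a gene without a maternal role should be safer.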